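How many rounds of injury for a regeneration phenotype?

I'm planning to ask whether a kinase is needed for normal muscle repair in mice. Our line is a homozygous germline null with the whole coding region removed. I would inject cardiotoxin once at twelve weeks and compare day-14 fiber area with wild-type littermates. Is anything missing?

Compare genotype-confirmed nulls and littermates after the same single injury, and collect uninjured muscle from both. That baseline matters because lifelong loss of a gene could alter fiber size before you inject anything. Match sex and age, and score centrally nucleated fibers blind.

An extra round of injury comes into consideration with inducible deletions, where cells make the protein until the gene is cut out. CaMKII, for instance, can still be present in resting satellite cells three months after tamoxifen. When freshly sorted cells keep a protein despite good recombination and lose it only after regeneration, it makes sense to try one injury as preparation and take the measurement after another.

Your mice have lacked the coding region since conception. Neither their satellite cells nor their fibers ever made the kinase, so nothing needs clearing. Another injury would add about two months and change the question to one about repeated repair.

Go ahead with one injury, and report any difference as an effect of whole-body loss of the kinase.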